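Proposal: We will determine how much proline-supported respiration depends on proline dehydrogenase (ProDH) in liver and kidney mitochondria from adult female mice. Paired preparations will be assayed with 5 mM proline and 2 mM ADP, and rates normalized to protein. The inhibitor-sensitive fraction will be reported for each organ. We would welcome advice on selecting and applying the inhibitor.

Review: This design compares two tissues by their response to a drug. Such a response reflects both how much the target contributes and how well the drug suppresses it. Whenever suppression varies between samples, a property of the tool can be reported as a difference in biology.

Your organ comparison would suffer in this way if you chose S-5-oxo, which is attractive because it is described as second-generation. At 10 mM it reduces proline-driven respiration in mouse liver mitochondria while leaving kidney essentially unaffected. Your kidney fraction would be near zero, suggesting falsely that only liver relies on ProDH. This tissue difference is unexplained, and the evidence comes from one laboratory, but it means that S-5-oxo resistance cannot exclude the enzyme.

Please specify its predecessor, tetrahydro-2-furoic acid (THFA), which inhibits in both organs. Use 2, 5 and 10 mM, with proline identical throughout because substrate and inhibitor compete. Keep glutamate, malate and succinate out of the chambers. Then verify inhibition directly in each tissue at the same doses. Incubate 0.25 mg of alamethicin-permeabilized mitochondria with 10 mM proline and 1 µM cytochrome c, and detect the product with 2-aminobenzaldehyde at 440 nm. Expect 10 mM THFA to remove most of the activity in both.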